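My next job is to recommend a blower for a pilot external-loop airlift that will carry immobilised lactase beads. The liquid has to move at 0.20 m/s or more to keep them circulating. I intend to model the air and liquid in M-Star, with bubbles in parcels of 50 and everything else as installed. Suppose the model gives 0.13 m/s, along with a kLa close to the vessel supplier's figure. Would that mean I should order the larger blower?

I couldn't justify the purchase from that number. M-Star multiplies one bubble's force by N^n for a parcel of N, and the third-law coupling exponent n defaults to 0.5. My 50 bubbles would push like seven. In a pilot airlift, that cuts mean velocity to about half of what individual tracking gives, enough to turn a pass into a failure here.

A plausible kLa wouldn't reassure me, as it rises only a few percent. The Higbie kL barely shifts while interfacial area grows, probably because the slower loop holds bubbles longer.

So I'll rerun with only n changed, to 1, and compare time-averaged velocities. A clear rise tells me that the exponent was limiting the flow. With parcels this small, I expect nearly the individually tracked velocity and a slightly low kLa. I'll check each against an N = 1 case, scaled down if necessary.

Individual tracking isn't necessarily closer to the real vessel, so I'll also get a measured loop velocity and size the blower with whichever setting matches it.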